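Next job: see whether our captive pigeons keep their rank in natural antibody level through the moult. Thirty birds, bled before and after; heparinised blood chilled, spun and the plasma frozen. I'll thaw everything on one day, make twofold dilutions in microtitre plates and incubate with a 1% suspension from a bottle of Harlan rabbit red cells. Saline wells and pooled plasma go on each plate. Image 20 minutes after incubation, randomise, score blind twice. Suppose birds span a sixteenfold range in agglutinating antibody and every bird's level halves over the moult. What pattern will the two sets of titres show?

The titre is the last well showing agglutination, so on a twofold series each well is one log2 unit. A sixteenfold range puts the highest and lowest birds four wells apart, and halving the antibody brings any bird's endpoint forward by one well, wherever it started.

Could anything besides antibody move those endpoints? The plasma isn't heated, so complement may lyse the rabbit cells and hide agglutination in the most concentrated wells. To spoil the titre, lysis would have to extend as far as the agglutination endpoint. Complement activity normally dilutes out sooner, so the last agglutinated well should remain readable. Red cells also vary with batch and age, but both bleeds will meet cells from one bottle on one day. Any difference in their sensitivity is shared, and the pooled plasma will show whether the plates agree.

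That leaves the resolution of the assay. Thirty birds spread across about five scores will produce many ties. A borderline well can also be read either way, so some birds will appear to drop by zero or two wells, and close neighbours will sometimes swap places. With an error of roughly half a well per titre, the standard error of the mean paired change would be roughly 0.13 wells, which is small beside a one-well fall. The error is also small beside the four-well spread between birds.

**The post-moult titres should be about one well lower, with the same four-well spread and essentially the same ranking.** For example, scores of 4 to 8 would become 3 to 7. Plotted as log2 titres, after against before, the birds will fall near a line of slope one, one unit below the line of equality, with a strong positive rank correlation.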